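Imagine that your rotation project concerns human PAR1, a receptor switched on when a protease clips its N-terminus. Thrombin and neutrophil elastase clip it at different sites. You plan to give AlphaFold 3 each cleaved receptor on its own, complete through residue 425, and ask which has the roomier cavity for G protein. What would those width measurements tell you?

Each width comes from a model in which the program has positioned every residue you supplied, including those with no fixed structure. The disordered C-terminal tail has to go somewhere, and for human PAR1 without partners, AlphaFold 3 frequently puts it in the G protein cavity. Your ruler reports a number either way.

So look first, at roughly 25 models per form. If all the cavities are clear, keep the tail and look again at the end. If some are filled, can you simply erase the tail? You can't, because the helices would remain exactly where they were. You must predict again, with the same seeds, stopping at residue 390. Check that helix 8, just past the last membrane crossing, survives, and that a nearby stop agrees.

Now compare the distributions of alpha-carbon distances, 200 to 314 and 290 to 375, watching the share of narrow models. Build up to 100 models per form, which gives you a hypothesis to test in cells. If the distributions still match, use either input. If one form shifts, shorten both alike and report the shift.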